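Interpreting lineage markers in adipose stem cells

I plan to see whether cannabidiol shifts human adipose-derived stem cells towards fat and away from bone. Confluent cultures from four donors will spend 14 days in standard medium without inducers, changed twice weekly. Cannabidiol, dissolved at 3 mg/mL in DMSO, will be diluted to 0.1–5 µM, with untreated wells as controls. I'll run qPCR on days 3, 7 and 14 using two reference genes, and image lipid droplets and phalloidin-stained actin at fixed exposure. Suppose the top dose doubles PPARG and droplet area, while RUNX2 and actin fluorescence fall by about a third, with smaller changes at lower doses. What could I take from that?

If I imagine this conclusion turning out wrong, the first thing untreated wells would miss is the solvent, which rises with the dose. Cannabidiol is about 314 g/mol, so the stock is roughly 9.5 mM and 5 µM carries only about 0.05% DMSO. Effects on differentiation and actin are mainly a concern at several tenths of a percent and above. Even over two weeks, with no build-up across medium changes, 0.05% is unlikely to double PPARG and droplet area. I'd include matched vehicle wells, but I wouldn't expect them to change the result.

The other route to error is mistaking stress-related lipid storage for a lineage shift. Doubling a low baseline could leave cells far short of being adipocytes. Stress would have to explain the graded PPARG rise as well as the droplets, however, and cannabidiol's ability to activate PPARγ offers a simpler explanation. Substantial toxicity should also show as cell loss in the images. Weaker actin staining fits the loss of stress fibres during early adipogenesis, although it isn't a bone marker in itself.

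Provided the donors agree, I'd take this as a modest, dose-dependent shift towards an adipogenic phenotype, with reduced expression of an early osteogenic regulator, most likely caused by cannabidiol. That supports your hypothesis at the level of lineage markers. To claim mature fat cells or reduced bone-forming capacity, I'd follow with FABP4 and adiponectin, and with mineralisation under osteogenic induction.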